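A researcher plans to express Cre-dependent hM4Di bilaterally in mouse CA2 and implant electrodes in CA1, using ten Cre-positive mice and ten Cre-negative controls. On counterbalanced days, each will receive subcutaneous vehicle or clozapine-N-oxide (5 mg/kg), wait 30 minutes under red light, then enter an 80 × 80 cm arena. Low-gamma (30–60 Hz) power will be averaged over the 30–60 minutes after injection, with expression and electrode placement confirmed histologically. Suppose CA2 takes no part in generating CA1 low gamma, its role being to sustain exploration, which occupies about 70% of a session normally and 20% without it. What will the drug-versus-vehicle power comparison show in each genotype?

Let's follow the signal from the mouse to the average. CNO activates hM4Di in Cre-positive animals, CA2 is suppressed, and exploration falls from 70% to 20% of the session. The gamma generator remains intact, but CA1 low gamma is generally stronger during exploration than during quiet immobility. Our electrode records both states, and averaging the whole half hour discards the information about which was which.

How much does that matter? If we take exploratory power as roughly twice resting power, for illustration, vehicle gives 0.7 × 2 + 0.3 × 1 = 1.7, while CNO gives 0.2 × 2 + 0.8 × 1 = 1.2. That is a 29% fall with no change within either state. Even a 1.5-fold contrast gives about 19%. Gamma accompanying resting ripples is probably too brief to compensate.

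Some CNO also becomes clozapine, but any modest sedation should affect both genotypes, so it wouldn't explain a difference between them.

We therefore expect lower power after CNO in Cre-positive mice and little change in Cre-negative controls, misleadingly suggesting that CA2 generates gamma. We should track movement and compare speed-matched running and immobility separately. Under our premise, the drug effect should then largely disappear.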